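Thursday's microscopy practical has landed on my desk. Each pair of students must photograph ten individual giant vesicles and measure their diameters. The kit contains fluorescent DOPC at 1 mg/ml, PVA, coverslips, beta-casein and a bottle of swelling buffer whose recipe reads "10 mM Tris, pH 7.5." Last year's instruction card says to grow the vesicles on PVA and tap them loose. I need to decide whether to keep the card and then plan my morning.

The only instruction I might question is the tapping. It causes trouble when the lipid swells in something like PBS or buffer with 150 mM NaCl. There the vesicles remain attached as closely packed hemispheres, and a tap brings them off in bunches. In that case I would keep the lipid scant and wash them free with gentle pipetting.

This bottle holds 10 mM Tris with no added NaCl. In so little salt, DOPC rounds up into separate, closed spheres, and light tapping releases them singly. The card can stay, and my morning will run as follows.

1. I will plasma clean the coverslips, spin coat them with 5% PVA of molecular weight about 145,000, and give them 30 minutes at 50°C.
2. I will spread 5 µl of the lipid evenly across a circle 22 mm wide on each one. That is about 1.3 µg/cm², a reasonable starting amount.
3. The coverslips then need at least two hours under vacuum. This is the longest wait, so I will set up the microscopes meanwhile.
4. I will add 1 ml of the Tris to each chamber and leave it on the bench for about an hour.
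5. Toward the end of that hour, I will treat the viewing wells with 3 mg/ml beta-casein for five minutes, since vesicles can burst on bare glass.
6. I will look at the film and then just above it, where I expect distinct spheres.
7. I will tap each chamber gently and share out the suspension with a cut tip.

What counts is what reaches the wells, so I will inspect one before the class arrives. I am looking for lone vesicles, roughly 10–100 µm across, with no obvious flaws. I have no firm figure for yield, so that look will also tell me how much suspension each pair needs.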